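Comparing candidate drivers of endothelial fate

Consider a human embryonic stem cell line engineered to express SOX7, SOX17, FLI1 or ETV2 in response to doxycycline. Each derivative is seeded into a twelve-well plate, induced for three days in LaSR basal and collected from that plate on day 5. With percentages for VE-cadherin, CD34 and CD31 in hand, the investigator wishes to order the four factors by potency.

These percentages describe each factor under a single set of conditions, and the order may change under another. SOX17 can appear almost inactive in undisturbed wells yet turn on VE-cadherin in roughly 40% of cells after sparse replating, without longer induction or added growth factors. ETV2 can convert about a third of unpassaged cells in LaSR basal and nine tenths or more in plain DMEM/F12.

A fair ranking therefore requires six conditions per factor. Induce in LaSR basal, mTeSR and DMEM/F12, and divide each medium into undisturbed and replated arms, with uninduced controls. On day 2, dissociate the replated arm with Accutase and seed about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632, continuing doxycycline. Score the markers separately and count the harvested cells. Growth factors come afterward, with FGF2 mainly supplying the CD31 that SOX17 leaves low.

The evidence for replating rests largely on SOX17 in one line, so confirm it in a second. Set aside a factor only when it is demonstrably expressed and stays low across media, densities and induction lengths.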